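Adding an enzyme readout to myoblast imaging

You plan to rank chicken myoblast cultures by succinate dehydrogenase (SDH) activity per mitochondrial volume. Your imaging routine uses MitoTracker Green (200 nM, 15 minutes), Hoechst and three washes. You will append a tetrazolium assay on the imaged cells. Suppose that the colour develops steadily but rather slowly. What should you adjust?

**Possible cause.** Examine the staining before altering the reaction mixture. MitoTracker Green loading can suppress SDH activity in cultured cells, although this is not established for chicken myoblasts. Extra washes and an artificial electron carrier do not guarantee protection.

**Diagnosis.** Split a few independent cultures into sister wells. Leave one set unlabelled, give another the solvent, Hoechst and washes alone, and stain the third fully. Expose all three to identical imaging, then measure their linear optical density slopes at 570 nm.

**Action.**

- When both treated sets lag behind the unlabelled wells, alter the loading procedure and repeat the comparison.
- When neither lags, continue with your present stain and settings.
- When only the fully stained set lags, try matrix-targeted GFP first, confirming that its rates match those of untransduced myoblasts. If culture averages will serve for your ranking, you can instead measure volume in stained dishes and activity in unstained ones.

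Different labels can give different volume densities, so apply whichever one you select to every culture being ranked.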